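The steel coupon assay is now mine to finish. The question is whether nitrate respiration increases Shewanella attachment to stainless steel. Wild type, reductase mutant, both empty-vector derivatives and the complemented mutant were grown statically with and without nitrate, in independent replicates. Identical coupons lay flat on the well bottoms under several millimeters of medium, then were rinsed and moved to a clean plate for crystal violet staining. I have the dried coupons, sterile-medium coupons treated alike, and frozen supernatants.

The coupons grew fully submerged and left their culture wells before staining, which settles how I should read them. With plasmid-bearing strains in static culture, I would normally worry about the ring at the air–liquid line. An empty vector can make it so heavy that dissolving it along with the bottom film obscures a response to the acceptor. Here, any ring stayed behind on the old plate's walls. One extract per coupon measures the population I care about, so the ordinary procedure is right.

1. I will put each dry coupon in a clean well and add the same volume of 30% acetic acid, enough to cover it. The sterile-medium coupons get identical treatment, since steel may hold some dye by itself.
2. After 15 minutes under a lid, I will mix and check that the stain has dissolved.
3. I will transfer 100 µL of each extract to a reading plate and measure at 590 nm, diluting any that exceed the linear range.
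4. I will calculate the stain per coupon as (absorbance − blank) × dilution factor × extraction volume. The coupons have equal areas, so these amounts are directly comparable.
5. For each independent replicate, I will work out each strain's response to nitrate, then report the mean and its uncertainty.
6. I will compare that response between plasmid-free wild type and mutant to test the gene. The empty-vector strains will tell me whether the plasmid or selection changes attachment to steel, and they provide the references for the complemented strain.
7. I will assay nitrite in the saved supernatants as a separate check that complementation restored nitrate reduction.

If nitrate makes little difference, I can report that no effect on attachment to submerged steel was detected, within the precision of these replicates.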